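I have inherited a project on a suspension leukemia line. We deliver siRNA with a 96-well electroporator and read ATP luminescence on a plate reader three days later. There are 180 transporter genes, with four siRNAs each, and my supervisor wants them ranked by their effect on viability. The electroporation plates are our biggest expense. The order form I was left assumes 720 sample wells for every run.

I only need gene scores, so I'll combine each gene's four siRNAs equally, keeping our usual total dose. That takes 180 wells per run and can rank as reproducibly as averaging singles. Two independent runs should do. Whatever the instrument, off-target bias follows the sequence and survives repetition, so leftover wells go to new sequences against the leaders. Evidence for pools is mixed and may not transfer to electroporation. I'll duplicate a subset in both formats and abandon pools only if singles clearly match another vendor's siRNAs better.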